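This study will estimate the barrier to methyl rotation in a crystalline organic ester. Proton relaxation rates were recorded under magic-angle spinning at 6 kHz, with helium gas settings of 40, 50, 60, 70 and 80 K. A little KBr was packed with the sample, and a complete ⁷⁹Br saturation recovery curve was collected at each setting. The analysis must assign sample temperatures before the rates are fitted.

A barrier fitted straight against the gas settings would be biased, because a spinning sample is generally warmer than its gas. We will therefore take temperatures from KBr T1, as is customary.

That thermometer needs independent support near room temperature, where it changes by only about 0.5% per kelvin and friction can carry it beyond its calibrated range of roughly 20–296 K. There it can differ from the bromine shift by about 10 K and exaggerate spans by half. Our settings of 40–80 K lie well inside the range, where T1 changes by several percent per kelvin and a 2% error costs less than 1 K. No additional standard is needed.

1. We will fit each recovery curve for T1 in seconds.
2. We will solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ for T in kelvin.
3. We will fit the proton rates against those temperatures and carry both uncertainties into the barrier.

Experience with KBr differs among laboratories, so the analyst should make the routine check that each curve reaches its plateau and fits a single exponential.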